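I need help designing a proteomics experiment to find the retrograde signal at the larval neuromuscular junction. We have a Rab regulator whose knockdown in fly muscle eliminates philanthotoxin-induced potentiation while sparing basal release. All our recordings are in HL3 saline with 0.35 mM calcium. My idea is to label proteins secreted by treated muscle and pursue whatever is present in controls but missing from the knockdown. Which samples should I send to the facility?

Hold the samples until you know whether this knockdown lacks induction, because your subtraction assumes the signal is never sent. Muscle knockdowns with normal basal release can fail completely near 0.35 mM calcium yet compensate at 1.5 mM. If yours does, the signal could be in both samples and you would discard it.

Start by recording knockdown and control, each treated and untreated, at 1.5 mM with two-electrode voltage clamp and your usual magnesium. Divide mean evoked by mean miniature amplitude, ask whether treatment raises this quantal content within each genotype, and reexamine basal release. If it recovers, locate the transition with intermediate concentrations. Then give toxin at 0.3 mM, switch to 1.5 mM and record straight away, before fresh induction can occur. Cross-check at both concentrations in a GluRIIA background.

Full compensation after the switch argues that signaling began normally, so redirect the proteomics toward what makes expression calcium sensitive. If only the knockdown fails throughout, submit all four groups, remembering that the defect could still lie after secretion.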